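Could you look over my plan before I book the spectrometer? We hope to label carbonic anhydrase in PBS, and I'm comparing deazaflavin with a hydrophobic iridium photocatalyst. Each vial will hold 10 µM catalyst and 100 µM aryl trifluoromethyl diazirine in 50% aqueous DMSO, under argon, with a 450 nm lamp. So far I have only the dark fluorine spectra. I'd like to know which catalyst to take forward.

Change the medium for deazaflavin. Light drives it to oxidise DMSO to dimethyl sulfone, which accelerates catalyst breakdown, so your design would make it look weaker than it is in PBS.

Put 10 µL of 10 mM diazirine and 10 µL of 1 mm-free-flowing deazaflavin stock at 1 mM, each in DMSO, into 980 µL of PBS. That leaves just 2% DMSO. Prepare a matching dark control, and leave the iridium vials as planned. Keep one original deazaflavin vial too, because the penalty's size is uncertain, but base your assessment on the PBS sample.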